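When does failing a filter count as evidence against a candidate? A maize geneticist might require a fertility-restoring mutation to appear in all fertile offspring. New mutations in other genes can also restore fertility, however, so the right candidate may be missing from a plant or two. The exceptions need testing. In general, rejection means little if a true case could easily break the rule.

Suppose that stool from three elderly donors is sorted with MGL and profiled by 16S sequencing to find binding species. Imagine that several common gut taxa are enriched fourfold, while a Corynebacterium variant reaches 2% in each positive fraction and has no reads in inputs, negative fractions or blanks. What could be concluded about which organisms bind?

The standard rule, presence in every input, resembles presence in every fertile plant: the right answer can violate it. The reason differs, since here sorting can raise a rare or contaminating binder above the detection limit. Dismissing the variant as skin flora could thus remove a real binder and credit all binding to gut residents.

Both it and the enriched taxa are candidates, and neither is proven. Leave the variant out of the enrichment scores, but test it in pure culture with the others, whatever its suspected source. Include each species matching its sequence, and require inhibition by 100 mM GalNAc and by 10 mM EGTA. Passing would establish binding. To claim that it also lives in the donors, seek independent evidence, such as targeted qPCR on the original stool.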